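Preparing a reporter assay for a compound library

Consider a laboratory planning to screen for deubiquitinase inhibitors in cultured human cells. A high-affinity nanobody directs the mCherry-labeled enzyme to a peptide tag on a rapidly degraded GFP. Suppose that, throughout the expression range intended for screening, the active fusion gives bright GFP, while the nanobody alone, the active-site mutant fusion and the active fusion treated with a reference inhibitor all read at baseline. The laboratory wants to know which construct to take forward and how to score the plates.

The natural first choice is to keep the existing fusion and score loss of GFP against vehicle. Here that choice is sound.

It fails when a tightly bound enzyme protects the reporter even without catalytic activity. Truncated USP7 attached through vhhGFP4 does this to Ub-R-EGFP in 293T cells, where the inactive fusion approaches the active one and potent inhibitors can be missed. A nanobody-only control does not reveal the problem, and the weaker R35Q nanobody corrects it.

Other binders and reporters need not behave that way. In this example the mutant fusion reads at baseline, although it has the same binder and bulk as the active protein. Complete suppression by the reference inhibitor confirms that the assay can report inhibition at working expression. Lowering the affinity would risk signal for no benefit.

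Calculate percent inhibition as 100 × (V − S)/(V − R), where V, S and R are the GFP readings for vehicle, sample and reference inhibitor at matched mCherry. The laboratory should proceed with its high-affinity construct.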